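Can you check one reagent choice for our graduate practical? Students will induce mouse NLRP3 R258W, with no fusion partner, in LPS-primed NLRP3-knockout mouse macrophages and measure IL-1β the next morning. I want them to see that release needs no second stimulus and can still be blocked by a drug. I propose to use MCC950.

MCC950 suits this practical. Resistance is a concern when a fused partner, such as PACT or TDP43, clusters NLRP3 and makes it signal unprompted. Your cells owe their activity to R258W and carry no clustering tag, and MCC950 suppresses this mutant when given before induction.

Have the students add drug or vehicle 30 minutes before LPS and inducer, and arrange collection about 11 hours later. They can then run the ELISA and calculate 100 × treated/vehicle. Keep MCC950 in the class protocol.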